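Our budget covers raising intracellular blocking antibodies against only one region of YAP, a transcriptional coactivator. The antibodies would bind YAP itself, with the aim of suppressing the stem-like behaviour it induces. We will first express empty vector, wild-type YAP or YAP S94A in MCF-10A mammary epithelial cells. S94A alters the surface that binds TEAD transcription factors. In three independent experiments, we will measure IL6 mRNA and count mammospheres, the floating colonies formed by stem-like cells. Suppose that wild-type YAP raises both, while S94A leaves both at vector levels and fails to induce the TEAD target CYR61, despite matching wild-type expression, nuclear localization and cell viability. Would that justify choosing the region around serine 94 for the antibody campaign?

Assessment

Serine 94 lies in the short loop that makes YAP's most important contact with TEAD, so the mutation points to a compact surface. Our first worry with any inactive mutant is that the protein is simply broken. Here, though, it would be as abundant and as nuclear as wild type, in equally viable cells. This part of YAP is also largely disordered until it binds a partner, so one substitution has little scope to unfold distant domains. The defect is very likely local.

We might next ask whether TEAD is really the partner responsible. Loss of CYR61 induction would show that TEAD signalling has failed, but another factor could use the same surface to drive IL6 and sphere formation. Equally, IL6 could rise alongside the spheres without causing them. Those possibilities would matter if we were targeting TEAD or IL6. Our antibodies will bind YAP, however, and covering this patch should obstruct whichever partner needs it. The choice of region comes out the same either way.

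Could the sphere counts mislead us? Clumping and differences in survival can both distort them. Matched viability makes general sickness unlikely, and clumping during the assay would not readily explain the same pattern appearing in two transcripts. A return all the way to vector levels across three independent experiments would be a large enough effect to guide us.

That leaves whether an antibody could do what the mutation does. It would have to fold inside the cell and compete with bound partners, but those demands apply to any region we pick. A flexible loop that must be exposed to dock on TEAD should be accessible on free YAP, and an antibody's footprint is large enough to cover much of it.

Yes, we can be fairly confident that this result would justify the choice. It would show that the surface around serine 94 is needed for the behaviour we want to suppress, and we should go ahead as planned.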